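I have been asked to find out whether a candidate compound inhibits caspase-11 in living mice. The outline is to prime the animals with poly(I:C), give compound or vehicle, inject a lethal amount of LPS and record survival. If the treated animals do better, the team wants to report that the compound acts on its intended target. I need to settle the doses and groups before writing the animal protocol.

The LPS dose decides what I can claim. I am tempted by a mild challenge that most *Casp11*−/− mice survive, since it leaves plenty of room for rescue. But below about 25 mg/kg, primed mice still need TLR4 to die, so a TLR4 blocker could give me exactly the curve I hope for. Microgram-per-kilogram challenges in Opti-MEM have the same weakness. I need conditions that kill without TLR4.

I will start with 10 mg/kg low-molecular-weight poly(I:C), followed seven hours later by 25 mg/kg LPS in PBS, both intraperitoneally.

That threshold comes from one C57BL/6 colony and schedule, so I will first try it in small, matched groups of our wild-type, *Tlr4*−/− and *Casp11*−/− mice. If the first two reliably reach humane endpoints, even at different times, and the third fares better than wild type, the dose stands. If the *Tlr4*−/− mice recover, with or without the wild types, I raise it and repeat. If no dose qualifies, survival cannot isolate caspase-11 for us.

Next come the numbers. Only about a quarter of *Casp11*−/− mice survive this challenge, so I should expect partial rescue even from an excellent inhibitor. I will calculate group sizes on that basis and resist easing the dose.

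The main experiment needs six arms: compound, vehicle and an inactive analog, each in wild-type and *Tlr4*−/− mice. TLR4 still speeds death here, so monitoring must continue past 48 hours to separate postponement from recovery.

Rescue in *Tlr4*−/− animals would show that the compound does more than block TLR4. Naming caspase-11 as its target also takes binding or enzyme assays. I will book those now and write the pilot at 25 mg/kg.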